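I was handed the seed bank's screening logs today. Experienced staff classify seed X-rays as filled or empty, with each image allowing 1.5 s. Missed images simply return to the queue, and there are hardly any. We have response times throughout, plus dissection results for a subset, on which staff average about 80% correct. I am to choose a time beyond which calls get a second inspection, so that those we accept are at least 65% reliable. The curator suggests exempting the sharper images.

My first thought was to truncate a fixed-bound diffusion model. But that could level off above 65% and tell me to recheck nothing. These people know the pace, and may accept thinner evidence as each image runs out, even though missing one is harmless. I should expect a gradual descent to about chance. Sharp images would just have further to fall, so I won't exempt them yet.

I'll tally misses by person and sharpness, then fit the dissected subset against response time (RT) with logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0). I'll hold b1 ≥ 0 and grid-search a on squared error. I want the value at 1.5 s with its group interval, since a final bin would flatter it. Where the falling limb crosses 65%, my cutoff is a + (logit(0.65) − b0)/b2.

I am borrowing from motion experiments, where findings conflict, so I need to see a steep fall, a near-chance finish and rare misses together here. I'll also confirm a smooth RT tail and check that this regression doesn't invent chance endpoints in fixed-bound simulations.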